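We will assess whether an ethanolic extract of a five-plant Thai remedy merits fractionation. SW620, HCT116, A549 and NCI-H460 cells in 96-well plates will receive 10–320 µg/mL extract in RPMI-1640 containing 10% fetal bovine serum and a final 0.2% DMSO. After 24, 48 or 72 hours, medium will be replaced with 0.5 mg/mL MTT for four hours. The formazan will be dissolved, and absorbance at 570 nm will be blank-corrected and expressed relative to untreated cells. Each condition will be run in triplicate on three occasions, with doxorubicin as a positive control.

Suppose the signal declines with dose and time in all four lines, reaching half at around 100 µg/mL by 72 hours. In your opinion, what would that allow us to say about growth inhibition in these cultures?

Because your reference wells are untreated, any effect of the DMSO is counted as an effect of the extract. To change the interpretation, though, the solvent would have to account for a good part of a 50% loss of signal. These lines generally tolerate 0.2% with little or no slowing, and trouble usually begins nearer 1%. The DMSO is also constant across doses, so it cannot produce the dose-dependent decline. A vehicle control is worth including, but I would expect it to differ from untreated cells by only a few percent.

The other question is whether formazan tracks the number of living cells. Plant phenolics can reduce MTT directly, but you replace the medium first, which removes most of the extract, and any residue would tend to raise the signal and hide inhibition. The extract could also lower reducing activity per cell. That may shift the midpoint somewhat, but to explain the whole result it would have to halve that activity in four lines while they continued multiplying normally. A decline that deepens over three days is more readily explained by fewer viable cells, and a look at the wells or a count at 100 µg/mL would confirm this.

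I think you could say that the extract inhibits the growth of all four cultures in a dose- and time-dependent manner, as measured by MTT, with a 72-hour IC50 of about 100 µg/mL. The result would not distinguish slowed division from killing, since untreated cells multiply several times in that period, and it would not show selectivity for cancer cells. The activity is real but weak against the customary benchmark of roughly 20 to 30 µg/mL for crude extracts. I would give it modest priority for fractionation, unless testing the five plants separately shows that one carries most of the activity.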